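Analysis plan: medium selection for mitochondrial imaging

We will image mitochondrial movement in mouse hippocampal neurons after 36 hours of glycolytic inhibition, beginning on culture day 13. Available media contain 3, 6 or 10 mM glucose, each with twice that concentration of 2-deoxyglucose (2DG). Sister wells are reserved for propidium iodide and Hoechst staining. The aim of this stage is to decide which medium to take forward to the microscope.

We will analyse each mixture separately, because at an identical ratio, less glucose can mean more death despite less 2DG. Tolerance of glucose alone will not qualify a medium. Across independent preparations, we will compare the dead fraction (propidium iodide-positive over Hoechst-positive nuclei) with glucose-matched controls containing mannitol instead of 2DG. Our default is 10/20 mM, although limited evidence supports any particular threshold. Acceptance requires no excess death through 60 hours and a lowered NADH/NAD+ ratio at about two hours. If all mixtures kill cells, we will raise glucose.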